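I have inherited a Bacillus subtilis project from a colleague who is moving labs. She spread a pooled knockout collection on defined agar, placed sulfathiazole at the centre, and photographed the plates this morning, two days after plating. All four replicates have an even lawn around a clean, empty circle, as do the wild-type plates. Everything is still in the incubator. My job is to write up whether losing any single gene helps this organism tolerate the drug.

Sulfathiazole is a sulfonamide, and these plates are only two days old. In E. coli, mutants resistant to this class can stay partly inhibited and need about a week to form colonies. Our lawn grew where there was little drug, so it tells me nothing about that delay. Four replicates read too early would all agree, too. Today's entry will say “inconclusive”.

I will keep the library and wild-type plates incubating together, protected from drying, for at least seven days. I cannot assume that the E. coli timing transfers to Bacillus, so I will count colonies inside the circles daily and score when the library count minus the wild-type count levels off. That subtraction matters because spontaneous mutants and fading inhibition can also produce late colonies.

Then I will sequence up to about 48 colonies per plate and keep genes found at least twice. I will retest each mutant at 1:500 in wild type, waiting equally long, and look for it in at least three of four zone colonies. If nothing grows, I can write only that we detected no resistance under these conditions.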